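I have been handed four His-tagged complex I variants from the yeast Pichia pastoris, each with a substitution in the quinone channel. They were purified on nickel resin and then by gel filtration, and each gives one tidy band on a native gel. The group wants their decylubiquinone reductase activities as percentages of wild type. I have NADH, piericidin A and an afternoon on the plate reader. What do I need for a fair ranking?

I should drive the reaction with deamino-NADH (dNADH), even though the enzyme is purified. Pichia has an alternative NADH dehydrogenase, NDH2, which also reduces decylubiquinone but essentially ignores dNADH. In Yarrowia, NDH2 can survive both of these columns in variable amounts and escape notice on native gels. With NADH, a dead variant could therefore look active and piericidin-resistant.

I will add 200 µM decylubiquinone, start with 200 µM dNADH, and follow A340 minus A380, with and without 1 µM piericidin. Activity in µmol/min/mg is |ΔA/min| divided by (4.81 mM⁻¹ cm⁻¹ × path in cm × enzyme in mg/mL).

I do not know whether Pichia preparations suffer the same carryover, so I will run parallel NADH wells for each. Inhibitor-insensitive activity seen only with NADH would point to NDH2.

A dNADH rate that piericidin does not lower, and that matches inhibited wild type, goes into my table as background. I will not divide it by complex I content, because that could inflate it into apparent residual activity.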